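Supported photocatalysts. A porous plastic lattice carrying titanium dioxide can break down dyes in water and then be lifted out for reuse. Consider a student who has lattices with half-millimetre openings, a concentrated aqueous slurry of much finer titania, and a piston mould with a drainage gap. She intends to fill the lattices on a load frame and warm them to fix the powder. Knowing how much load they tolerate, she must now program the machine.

She should start at 100–200 mm/min and hold that speed until the safe load is reached. Ordinary testing speeds of 1–5 mm/min produce the same load yet can leave the lattice nearly bare, however generous its openings. The likely explanation is a race between filling and drainage: given time, the slurry sheds water and becomes too viscous to enter. This picture rests on limited observations in one system. For titania, she should vary speed with force and heating fixed, then work where washed, dry mass gain stops rising.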